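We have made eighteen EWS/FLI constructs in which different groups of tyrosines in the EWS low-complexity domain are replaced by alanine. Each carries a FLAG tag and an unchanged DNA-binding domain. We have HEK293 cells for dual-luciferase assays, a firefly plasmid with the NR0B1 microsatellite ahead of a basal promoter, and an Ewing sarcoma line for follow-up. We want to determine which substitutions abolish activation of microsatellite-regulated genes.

No construct will be called inactive from the existing plasmid alone. A mutant can appear nearly dead on an isolated repeat, match wild type when that repeat sits in its native promoter, and have partial activity at endogenous genes. The evidence for this is narrow, so we will determine how often it occurs in our panel.

1. We will clone about 1.6 kb of the NR0B1 promoter, including the microsatellite and transcription start site, into a promoterless firefly vector. Both reporters will carry the same repeat allele, and each will have a repeat-free counterpart.

2. All eighteen mutants will be tested on both designs from the start, because retesting only isolated-repeat hits would discard those that need promoter context. Controls will be wild type, empty vector and an EWS-domain deletion. Immunoblots will confirm comparable protein levels.

3. For each reporter, fold induction F will be firefly/Renilla divided by that ratio with empty expression vector. Relative activity will be (F_mutant − 1)/(F_wild-type − 1). Replicate variation in the deletion control will define the inactive range. Scores will never be averaged across reporters.

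4. Mutants above that range on both designs will be called active, those above it on only one context-dependent, and the remainder inactive in these assays. We will attribute activity to the microsatellite only where removing it reduces induction.

5. Because the native promoter can overstate function, representatives of every class, including negatives, will be expressed in sarcoma cells depleted of endogenous EWS/FLI. Using RNA sequencing, we will compare the fraction of targets rescued, and the size and direction of changes, with wild-type rescue, which is itself incomplete. A few marker genes would be inadequate, since a mutant can restore some targets and miss others.

6. Transformation will be assessed separately by colony formation.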